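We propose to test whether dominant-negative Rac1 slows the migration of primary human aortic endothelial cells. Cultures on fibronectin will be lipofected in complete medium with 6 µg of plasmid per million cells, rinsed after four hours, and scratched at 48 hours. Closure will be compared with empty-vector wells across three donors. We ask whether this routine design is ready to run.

Review: Not yet. The design treats loading the cells as a neutral preliminary, but cells answer such handling quickly, and the answer can erase the contrast being sought. Merely washing cultured astrocytes into serum-free saline, for instance, hides a difference in calcium signals between two genotypes, probably because lipoproteins are withdrawn.

Here the incoming plasmid probably activates innate DNA sensing, which holds down its own expression. With little mutant protein, both groups could close alike, and Rac1 would be wrongly judged dispensable.

Expression in these cells appears limited by that defence as well as by delivery. The TBK1/IKKε inhibitor MRT67307 increases it four- to fivefold, and complete medium can stay. Reduce the DNA to 2.5 µg per million cells. Add 5 µM inhibitor at lipofection, replenish it after the rinse, and remove it at 24 hours, leaving a drug-free day before the scratch. Give the empty-vector wells identical DNA and inhibitor exposure. Because the known gain is in total protein, also count the expressing cells before relying on closure of a whole monolayer.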